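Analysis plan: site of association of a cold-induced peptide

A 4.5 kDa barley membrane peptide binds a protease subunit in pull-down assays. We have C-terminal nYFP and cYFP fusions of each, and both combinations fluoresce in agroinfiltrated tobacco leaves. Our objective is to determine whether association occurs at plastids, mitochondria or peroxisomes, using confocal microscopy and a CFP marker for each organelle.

The primary comparison will be between reciprocal pairings. Both fragments exceed the peptide in mass, and either could conceal a sorting signal, so neither brightness nor fragment size will be used to select a representative pairing.

Each of three independent experiments will include six mixes, covering both pairings with every marker, plus negative and single-fluorophore controls. Strains will be mixed equally to a total OD600 of 0.3, with live imaging after three days. About ten regions per mix will supply Pearson and thresholded Manders coefficients, with significance assessed by Costes randomization. Pairings will never be pooled.

Tagged terminus and expression will be treated as further variables. We will repeat the comparison with N-terminal peptide fusions and across an inoculum series, since the density at which targeting changes depends on the construct. Full-length fluorescent fusions expressed singly will provide reference patterns.

Absence from one configuration will not exclude an organelle. Discordant patterns will be reported individually and investigated by mutating the candidate signal with the opposite end tagged. We will seek confirmation by immunolocalization of untagged peptide.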